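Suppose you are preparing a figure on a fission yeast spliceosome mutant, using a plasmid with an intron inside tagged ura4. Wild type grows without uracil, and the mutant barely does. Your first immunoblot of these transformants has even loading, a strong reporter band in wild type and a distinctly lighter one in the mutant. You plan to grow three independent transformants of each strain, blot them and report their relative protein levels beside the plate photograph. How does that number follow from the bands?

Start from what a lane contains. Full-length reporter protein is translated from spliced message, and within the linear range of detection its band can be written as

signal = background + k × extract loaded × reporter abundance,

where k is shared by lanes on the same membrane. Subtracting background and dividing by a loading signal leaves a value proportional to abundance. Dividing the mutant value by the wild-type value then cancels k:

relative protein = (net mutant band / mutant loading signal) / (net wild-type band / wild-type loading signal).

This ratio becomes unreliable when its denominator is close to zero. That can happen with a weak reporter that separates strains on plates but yields little product even in wild type, and an intermediate reporter is then needed for blots. Your wild-type band is strong and the mutant band is visibly lighter, so this plasmid already distinguishes the strains in both assays.

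Keep the construct, blot the three transformants of each strain, and report the ratio and its spread beside the plates.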